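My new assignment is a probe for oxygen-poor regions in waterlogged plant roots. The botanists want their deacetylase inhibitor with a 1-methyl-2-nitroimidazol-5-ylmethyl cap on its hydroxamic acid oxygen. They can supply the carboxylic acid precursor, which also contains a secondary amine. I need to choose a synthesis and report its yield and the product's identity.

My reflex is to couple the acid with the capped hydroxylamine, since that fixes the cap on oxygen. But chemists know from handling it that this reagent is unstable, so I could spend their precursor for little return. I can bypass it by putting the cap on last.

First I'll Boc-protect the amine so it can't compete. Carbonyldiimidazole (1.5 equivalents, dry THF, 4 hours) followed by hydroxylamine hydrochloride (2.0 equivalents, 19 hours) should give the hydroxamic acid, which I'll isolate. Next comes sodium hydride (1.5 equivalents) in dry DMF, for 10–20 minutes at −5 °C. Then I'll add the chloromethyl nitroimidazole (1.1 equivalents) and allow 18 hours at room temperature. That chloride is a hazardous alkylator, so it stays in the hood. The runaway risk of hydride in DMF means small flasks and no heat.

The familiar 70–85% alkylation yield belongs to small batches of di-Boc panobinostat, so I won't promise it for this inhibitor. I'll run a pilot, look for the oxygen-bound methylene by carbon NMR, and commit more material once I see it.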